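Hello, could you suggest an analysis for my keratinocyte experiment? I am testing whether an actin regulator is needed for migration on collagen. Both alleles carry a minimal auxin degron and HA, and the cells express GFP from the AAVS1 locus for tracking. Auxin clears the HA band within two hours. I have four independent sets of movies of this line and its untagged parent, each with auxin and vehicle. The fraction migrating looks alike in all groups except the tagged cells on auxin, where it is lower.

Go ahead with the usual comparison of auxin and vehicle. Green degron cells deserve a second look when the fluorescent protein is fused to the target, since it can weaken the control enough to conceal the effect of depletion. Your GFP is made from a separate locus and adds nothing to the regulator. Your tagged cells also migrate like the parent with vehicle, so there is no reason to rebuild.

First, fix a displacement threshold and observation period that define a migrating cell, and apply them to every movie with the labels hidden.

Next, calculate the migrating fraction for each group in each experiment. For the tagged line, the depletion effect is one minus the auxin fraction divided by the vehicle fraction. Report the mean and confidence interval, treating the four experiments as your replicates.

Finally, plot the parental groups alongside and include the HA blot. Report speed among moving cells separately, because it can stay normal when fewer cells move. A consistent drop supports a role for the regulator in migration on collagen.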